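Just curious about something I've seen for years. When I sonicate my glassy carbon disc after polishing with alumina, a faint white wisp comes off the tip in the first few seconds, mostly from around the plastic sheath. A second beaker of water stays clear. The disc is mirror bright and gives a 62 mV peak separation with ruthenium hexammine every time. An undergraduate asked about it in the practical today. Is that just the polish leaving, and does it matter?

Yes, that's almost certainly leftover alumina, and removing it is exactly what the sonication is for. It comes mostly from the sheath because soft, finely scratched plastic holds more powder than glassy carbon does, and slurry collects where the two meet. The particles scatter light well, so even a tiny amount makes a visible wisp.

Nothing needs changing. The clear second beaker suggests that the loose polish has gone, and a repeatable 62 mV is very close to the ideal of about 59 mV for a reversible one-electron couple at room temperature.

You can tell your undergraduate that ultrasound makes tiny bubbles collapse near the surface, knocking off powder that rinsing leaves behind.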